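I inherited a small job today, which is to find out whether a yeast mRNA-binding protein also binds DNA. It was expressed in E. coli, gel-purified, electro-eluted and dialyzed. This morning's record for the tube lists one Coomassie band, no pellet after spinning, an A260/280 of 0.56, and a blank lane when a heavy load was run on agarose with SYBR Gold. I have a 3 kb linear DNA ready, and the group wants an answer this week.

My first thought is about what else could be in the tube. RNA-binding proteins made in bacteria can keep host RNA even through SDS gel purification, and that RNA can hide DNA binding. When it is there, a weak shift means little until RNase-treated and mock-treated portions have been compared.

That requires RNA in the preparation, though. A ratio of 0.56 is what I expect from protein alone, and nucleic acid absorbs so strongly at 260 nm that a modest amount would raise it. The blank stained lane agrees, and both readings describe this tube today. RNase would have nothing useful to remove, so I will run an ordinary gel shift.

1. I will set up reactions with 12 ng DNA each and 0, 0.1, 0.2, 0.4 or 0.8 µg protein, keeping the volume and buffer identical.
2. I will add the usual protein-only reaction at the highest amount, so that I can assign any new band to the probe.
3. I will incubate everything for 30 minutes at 37°C, separate it on 1% agarose, and stain the gel.
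4. I will check that free probe is easy to see in the DNA-only lane. If the lowest protein amount already shifts everything, I will dilute further. If the shift only begins at the top, I will extend the series.
5. I will call it binding if free probe fades as protein increases and a slower band appears that the protein-only lane lacks. Then I will repeat the series to confirm it.

If nothing moves, I will report no detectable binding under these conditions, noting that solubility does not prove correct folding. If the probe shifts, I will report DNA binding in vitro. Sequence specificity and binding in yeast cells would each need their own experiments.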